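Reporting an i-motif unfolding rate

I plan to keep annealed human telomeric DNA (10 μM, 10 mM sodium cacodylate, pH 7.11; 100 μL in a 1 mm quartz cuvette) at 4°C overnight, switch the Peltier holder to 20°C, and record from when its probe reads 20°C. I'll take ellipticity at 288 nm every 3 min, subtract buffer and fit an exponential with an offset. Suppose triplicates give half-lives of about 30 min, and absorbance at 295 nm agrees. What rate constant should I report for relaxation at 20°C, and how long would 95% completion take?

The probe reports the holder's temperature, so the solution may still be slightly cooler when recording starts. What matters is how that delay compares with the relaxation. Heat diffuses across 1 mm of water in seconds, and even allowing for the quartz walls and imperfect contact with the holder, the sample should settle within roughly a minute or two. That is less than one sampling interval and far shorter than a 30 min half-life. Once the temperature is steady, the earlier delay changes only the fitted amplitude of an exponential, leaving its rate constant alone. Thermal lag is therefore too small to alter your result.

The rate constant is k = ln 2 / 30 min, so report **k(obs) ≈ 0.023 min⁻¹, or 3.9 × 10⁻⁴ s⁻¹**, with the standard deviation of the three separately fitted values. The corresponding time constant is about 43 min.

Reaching 95% of the total change takes ln 20 / k, which is **about 130 min**, or 4.3 half-lives. Recording for three to four hours will define the offset well.

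Describe this as the observed relaxation rate constant at 20°C in 10 mM sodium cacodylate, pH 7.11. For a two-state system it is the sum of the unfolding and folding constants, and it approaches the unfolding constant when little i-motif remains at equilibrium. The agreement between ellipticity at 288 nm and absorbance at 295 nm supports both signals following the same structural change.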